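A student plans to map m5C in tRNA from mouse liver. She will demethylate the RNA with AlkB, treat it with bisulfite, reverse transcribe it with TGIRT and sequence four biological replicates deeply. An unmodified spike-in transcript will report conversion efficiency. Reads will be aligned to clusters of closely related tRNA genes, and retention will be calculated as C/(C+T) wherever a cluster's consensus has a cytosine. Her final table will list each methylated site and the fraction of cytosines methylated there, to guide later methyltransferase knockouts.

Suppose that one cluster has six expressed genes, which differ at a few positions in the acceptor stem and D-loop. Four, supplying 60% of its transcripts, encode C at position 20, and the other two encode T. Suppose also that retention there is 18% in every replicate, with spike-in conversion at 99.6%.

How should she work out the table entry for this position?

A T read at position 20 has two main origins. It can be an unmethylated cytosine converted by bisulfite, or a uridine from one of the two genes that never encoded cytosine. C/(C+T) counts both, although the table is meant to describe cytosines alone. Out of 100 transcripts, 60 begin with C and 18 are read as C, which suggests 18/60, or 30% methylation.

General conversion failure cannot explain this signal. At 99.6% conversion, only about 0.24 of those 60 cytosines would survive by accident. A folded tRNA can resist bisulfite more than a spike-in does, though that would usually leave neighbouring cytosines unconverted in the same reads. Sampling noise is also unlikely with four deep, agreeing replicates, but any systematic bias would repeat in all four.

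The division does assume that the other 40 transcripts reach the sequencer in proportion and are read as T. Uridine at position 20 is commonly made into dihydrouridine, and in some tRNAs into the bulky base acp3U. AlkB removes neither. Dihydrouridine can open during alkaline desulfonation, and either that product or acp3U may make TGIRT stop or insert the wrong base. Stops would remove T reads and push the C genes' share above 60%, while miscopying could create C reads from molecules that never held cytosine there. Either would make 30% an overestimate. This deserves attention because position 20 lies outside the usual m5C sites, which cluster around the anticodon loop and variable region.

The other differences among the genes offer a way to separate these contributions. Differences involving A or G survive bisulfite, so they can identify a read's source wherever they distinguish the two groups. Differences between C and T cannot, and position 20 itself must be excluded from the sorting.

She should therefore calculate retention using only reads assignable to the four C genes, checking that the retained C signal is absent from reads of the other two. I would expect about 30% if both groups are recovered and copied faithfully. That condition cannot be assumed, though, because miscopying could account for the whole signal. If 45% of the transcripts from the T genes were read as C, they would supply all 18 of those reads with no methylation anywhere. Dividing by 0.60 would then only enlarge an artefact, and neither the unmodified spike-in nor the replicates would warn her.

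She should also sequence a portion of the RNA after AlkB treatment but without bisulfite, and measure how often reads from the T genes show C at position 20. If the genes cannot be told apart, clusters that encode only T there will indicate whether this error occurs in her libraries.

For now, the entry should read as unresolved, with possible misreading of a modified uridine, and carry no methylated fraction. She should call m5C only if retention persists in reads independently assigned to the C genes or clearly exceeds what the uridine errors can supply. Until then, this position should not guide a knockout.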